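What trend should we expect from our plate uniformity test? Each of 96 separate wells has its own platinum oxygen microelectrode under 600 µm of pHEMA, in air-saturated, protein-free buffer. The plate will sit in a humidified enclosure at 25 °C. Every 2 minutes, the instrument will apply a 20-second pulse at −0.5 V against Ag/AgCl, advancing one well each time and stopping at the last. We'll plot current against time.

Evaporation is the common concern with plates, but your humidified enclosure should make it negligible over about three hours.

The rapid succession of pulses does bring to mind sensors that are changed by being read. Pulse one platinum electrode under thick pHEMA every 2 minutes and its current magnitude can grow by roughly 65% in a day, possibly because reaction intermediates modify the gel. That is why long recordings need a limit on pulse count, beyond a pause for oxygen to return.

Such growth requires pulses to accumulate on the same sensor, however. Your 2 minutes is the time between different wells. Each electrode is pulsed once, and shares neither gel nor solution with its neighbours, so the last has no more pulsing behind it than the first.

Expect a level plot, with scatter from differences between electrodes. Run the sequence as written and use that scatter as your measure of uniformity.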